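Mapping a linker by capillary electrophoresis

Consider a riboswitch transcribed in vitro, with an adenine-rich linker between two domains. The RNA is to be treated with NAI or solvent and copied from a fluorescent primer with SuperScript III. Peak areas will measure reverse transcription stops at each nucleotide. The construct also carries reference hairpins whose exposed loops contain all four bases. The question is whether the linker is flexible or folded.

Reading small peaks as structure assumes that the same bases would give large peaks if they were free. Adenine usually does, but there is an exception. In mutational profiling of Arabidopsis seedling mRNA with NAI and TGIRT-III, it responds least of the four bases. Evidence for this is limited, the cause is unknown, and it is not established for purified RNA or a readout based on stops. A short check settles how to handle the present experiment.

Before normalizing reactivities, group the reliably measured peaks by base and plot their cumulative distributions for treated and solvent samples. If adenine gains as much signal as the others, it needs no special treatment.

If it gains less, examine the reference loops. Strong adenine peaks there suggest that quiet adenines elsewhere really are constrained. Weak ones implicate the assay, without distinguishing reagent from enzyme. Also compare the linker with its neighbors after removing adenines, since a regional average still reflects composition.

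When exposed adenines respond poorly, call the linker folded only if its other bases are quiet too.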